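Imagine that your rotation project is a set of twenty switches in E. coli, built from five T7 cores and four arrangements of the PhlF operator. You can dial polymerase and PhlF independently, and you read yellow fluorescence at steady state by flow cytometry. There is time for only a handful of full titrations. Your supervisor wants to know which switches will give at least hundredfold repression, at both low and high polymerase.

Most of you would write a binding model in which enough PhlF pushes every switch down to background. It would pass too many strong switches. These promoters keep a leak that more repressor cannot remove, and it is proportional to the drive, x = T/K_A, meaning polymerase level over the core's activation constant. Fitting a constant floor won't rescue you, because a core with ten times the drive leaks about ten times as much above background. So write this down:

G = β + αx^m/[1 + x^m + (R/K_R)^n] + δx.

Notice that the last term sits outside the fraction. It keeps climbing after activation saturates, so extra drive can cost you fold repression. It is an empirical term, and its cause is unsettled.

Now to the bench. First, put T and the repressor level R on relative scales by expressing a reporter from their cassettes. Read all twenty promoters without polymerase, since a junction occasionally creates a host promoter. Redesign those, or add their activity to the background β.

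Second, titrate polymerase on one core without PhlF. Fit the maximum α, β, K_A and m. Let m float, and expect something near 1.3.

Third, and this matters most, titrate PhlF at fairly strong drive until the output is flat. Make sure PhlF itself is still rising, or you may only have saturated its inducer. The falling part gives K_R and n, and the flat part gives δ = (floor − β)/x. You need four such curves, one per operator arrangement.

Fourth, get the other cores' K_A values from unrepressed output at subsaturating polymerase. You can now calculate all twenty switches.

Finally, test a very different core at saturating PhlF, and a second polymerase level, where the evidence for transfer is thinner. For each arrangement, floor minus background against x should make one line through the origin. Judge predictions on a log scale, or errors in the off state will be invisible.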